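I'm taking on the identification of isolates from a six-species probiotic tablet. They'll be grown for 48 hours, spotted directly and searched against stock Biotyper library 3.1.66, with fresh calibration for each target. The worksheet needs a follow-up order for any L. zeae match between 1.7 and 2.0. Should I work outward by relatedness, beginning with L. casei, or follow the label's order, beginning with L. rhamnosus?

Low scores make everyone think of mass drift, but calibrating every target covers that.

The first option uses a wrong answer as a pointer to its nearest relative. That works only if closeness in the measurement tracks closeness in ancestry. When all the candidates are similar and none fits well, the winner may depend more on noise and on which strains happen to be stored.

For me the measurement is a protein spectrum from a smear. L. casei is tempting, as it is nearest to L. zeae and has just one reference, while L. rhamnosus has thirteen. Yet thirteen entries needn't include anything like this tablet's strain. I could waste a round of tests, and if I used 16S to choose between L. casei and L. zeae, it would barely separate them anyway.

Although the cause is unsettled and the evidence limited, the tendency on this setup is clear enough to act on: a probiotic L. zeae call in that range is most likely L. rhamnosus. I'll take the second order, for that reason.

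The worksheet will start with L. rhamnosus primers known to exclude L. zeae and L. casei. Controls will be L. rhamnosus, which must amplify, and those two plus L. paracasei, which must not. Amplifiable negatives move on to L. casei and L. paracasei assays, then housekeeping gene sequencing. Positives get renamed after one independent confirmation.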